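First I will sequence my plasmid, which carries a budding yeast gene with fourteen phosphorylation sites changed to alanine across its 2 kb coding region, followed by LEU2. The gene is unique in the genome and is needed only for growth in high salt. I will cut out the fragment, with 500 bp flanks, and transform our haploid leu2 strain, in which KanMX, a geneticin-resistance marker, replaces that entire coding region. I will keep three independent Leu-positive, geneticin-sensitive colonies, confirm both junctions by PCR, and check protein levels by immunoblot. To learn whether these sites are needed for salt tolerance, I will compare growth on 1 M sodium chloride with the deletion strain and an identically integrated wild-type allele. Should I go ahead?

Could recombination separate the fourteen substitutions? The fragment's homology directs integration, but it also permits crossovers wherever it matches the chromosome. With a wild-type coding region present, exchanges between the mutations could produce partial alleles that still passed junction PCR. Here, though, KanMX replaces the entire coding region, and the gene has no second copy. There is no wild-type template to restore any site, so exchanges at this locus must occur outside the coding region and bring in all fourteen changes together.

Does LEU2 offer another route to colonies? It could repair the resident leu2 allele, depending on which allele that is, or integrate elsewhere. Either event would leave KanMX in place, so those colonies would remain geneticin resistant and be discarded. The two junction reactions then confirm the intended position.

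Might the marker itself affect salt tolerance? Making leucine frees cells from importing it, and salt stress can impair amino acid uptake, so Leu-positive strains might outgrow the deletion strain for that reason. An adjacent marker could also alter the gene's expression. However, the deciding comparison is between mutant and identically integrated wild type, which share both effects. The deletion strain only needs to show what loss of function roughly looks like.

What else could the alanines do? Fourteen changes might destabilize the protein, making poor growth reflect low abundance, but the immunoblot addresses that. Subtler structural effects remain possible, as with any substitution, yet the stated question is whether these sites are needed, and this comparison tests that. Since the gene is dispensable without salt, there is also little pressure to acquire suppressors during construction, and three independent colonies would expose a stray mutation.

Yes, go ahead as planned. I am confident that this construction will deliver the complete mutant allele and that the controls support a fair test of salt tolerance.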